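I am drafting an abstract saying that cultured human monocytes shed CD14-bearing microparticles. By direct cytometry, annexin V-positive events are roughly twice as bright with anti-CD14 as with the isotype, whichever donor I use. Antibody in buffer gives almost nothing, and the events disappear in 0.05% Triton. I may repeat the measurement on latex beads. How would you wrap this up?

Calling these particles CD14-positive now could mistake antibody stickiness for antigen. A doubling over isotype can occur on particles with no target at all. Your buffer tube has no membranes to stick to, Triton only shows that the events are vesicles, and background can recur in every donor.

Before submitting, make microparticles from T and B cell lines that you have verified as CD14-negative. Use the same serum-free conditions and spins for them and your monocytes. Stain matched amounts with your current conjugate at one concentration, and analyse annexin V-positive and annexin V-negative events separately.

Your specific signal is monocyte particle fluorescence minus negative particle fluorescence. It must be consistently larger than the differences among negative preparations. If everything shifts alike, say that you detected no specific staining, bearing in mind that cytometers miss dim vesicles. Confirm a marginal result by immunogold electron microscopy.

For the bead repeat, expose blocked beads without particles to anti-CD14, since blocking may fail. Persistent binding is a reason to try staining and washing ahead of coupling. Both orders need the negative particles.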